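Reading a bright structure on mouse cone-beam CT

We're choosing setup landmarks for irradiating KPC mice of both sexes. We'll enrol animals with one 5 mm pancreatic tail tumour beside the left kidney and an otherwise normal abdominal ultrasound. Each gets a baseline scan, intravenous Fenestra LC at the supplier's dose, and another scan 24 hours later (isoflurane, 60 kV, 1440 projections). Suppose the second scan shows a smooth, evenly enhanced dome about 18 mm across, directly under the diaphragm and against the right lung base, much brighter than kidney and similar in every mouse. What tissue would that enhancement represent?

Both the agent's destination and the anatomy help here. Fenestra LC is an iodinated lipid emulsion that mimics chylomicron remnants, so it leaves the blood through uptake by hepatocytes and is eventually cleared in bile. At 24 hours you may be past peak enhancement, but mouse liver can retain enough iodine to stand out at 60 kV. The kidney does not concentrate these particles, which explains why it looks darker.

Biliary clearance makes the gallbladder worth considering at that delay, and it could indeed be bright. However, a mouse gallbladder is only a few millimetres across, so it cannot account for an even 18 mm dome. The spleen can also enhance strongly with lipid emulsions, but it is an elongated organ on the left, close to your pancreatic tail tumours, and would not cap the abdomen beneath the right lung.

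Residual blood-pool contrast is a poor fit as well. The heart lies above the diaphragm, and the large vessels below it would appear as tubes. Breathing during a long cone-beam acquisition will blur the boundary with the lung, but it will not create a solid, uniformly enhanced structure of that size, and your baseline scan already distinguishes added contrast from native density.

The remaining question is whether disease changes the reading, since KPC mice can develop liver metastases or biliary obstruction. Metastases lack hepatocytes and would generally appear as darker defects, varying from animal to animal. A 5 mm tail tumour is well away from the common bile duct, and your otherwise normal ultrasound argues against substantial disease elsewhere. A smooth outline repeated in every mouse points to ordinary anatomy, and sex would not alter the identification.

I would read this as normal liver parenchyma forming the hepatic dome, enhanced by hepatocyte uptake of Fenestra LC. Its position, size and uniformity all agree, and I have very little doubt about labelling it that way.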